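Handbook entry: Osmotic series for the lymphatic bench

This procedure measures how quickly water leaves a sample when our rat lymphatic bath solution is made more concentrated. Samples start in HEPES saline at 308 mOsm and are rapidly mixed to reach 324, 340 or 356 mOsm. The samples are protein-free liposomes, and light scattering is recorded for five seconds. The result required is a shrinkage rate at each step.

Most people would reach for sorbitol, and here that is correct.

1. Confirm the sample type. Sorbitol itself can slow contracting lymphatics, which call for non-suppressive glucose and a validated mannitol exposure of roughly 20 minutes. Liposomes have neither contractions nor metabolism, so that concern does not apply.
2. Add sorbitol to one base, because it barely crosses the bilayer within seconds.
3. Verify the final mixtures by osmometer, since the gradient drives shrinkage.
4. Fit each trace as usual, running an iso-osmotic blank to reveal mixing artifacts.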